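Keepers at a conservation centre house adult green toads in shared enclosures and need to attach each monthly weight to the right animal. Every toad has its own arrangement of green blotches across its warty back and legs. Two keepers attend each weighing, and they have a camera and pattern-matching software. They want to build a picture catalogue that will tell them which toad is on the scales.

Photograph each toad briefly submerged while a second keeper gently draws its hind legs back by the ankles. This follows from how the picture forms.

An image combines pigment, surface lighting and pose, but only pigment should decide the match. Warts and muscles produce highlights and shadows that move between sessions, and some shadows survive drying and shading. Water is optically closer to skin than air is, so submersion weakens surface reflections. It also largely suppresses those shadows. Hence, cover the rinsed toad with shallow, clean, amphibian-safe water.

Pose remains variable, because crouching conceals blotches and paddling rearranges them. Hence, use the ankle hold, back upwards, with legs untwisted, slightly flexed and clear of fingers above the ankles.

Everything else visible can supply spurious features. Hence, use a plain tub, still water, shade and no flash, and frame the whole toad square on.

The method comes from agile frogs, so this reasoning needs checking in toads. Rephotograph known individuals and count how often their earlier picture fails to rank first in the full catalogue.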